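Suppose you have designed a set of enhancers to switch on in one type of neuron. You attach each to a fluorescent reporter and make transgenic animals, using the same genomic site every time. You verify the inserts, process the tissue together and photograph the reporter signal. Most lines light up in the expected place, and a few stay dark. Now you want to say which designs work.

Notice that nothing in those dark pictures shows that the neurons are there. A line may have lost them or changed their identity, and neither a correct insert nor a bright sister line rules that out. So co-stain each dark line for a cell marker independent of the transgene, alongside a positive line. If the marker looks normal, report no detectable enhancer activity at that stage. If the stain worked but the marker is missing from the target region too, report the line as inconclusive. Calling it inactive could hide a harmful phenotype.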